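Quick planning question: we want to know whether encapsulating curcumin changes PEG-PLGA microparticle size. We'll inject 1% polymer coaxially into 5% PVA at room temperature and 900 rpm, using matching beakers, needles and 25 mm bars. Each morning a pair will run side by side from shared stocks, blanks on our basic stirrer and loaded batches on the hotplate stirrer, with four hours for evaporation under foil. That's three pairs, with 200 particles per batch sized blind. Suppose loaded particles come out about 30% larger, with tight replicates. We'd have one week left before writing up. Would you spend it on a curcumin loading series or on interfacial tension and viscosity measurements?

A 30% increase could come from curcumin adding solids or changing how the organic phase breaks into droplets. Before choosing between explanations like those, though, consider what else separates your loaded batches from your blanks. Shared stocks and side-by-side runs take care of solution and day differences, the beakers, needles and bars match, and blind sizing deals with selection by eye. But every blank is made on one stirrer and every loaded batch on the other.

Two stirrers set to 900 rpm need not turn their bars at the same speed, particularly in viscous 5% PVA, and they can differ in magnetic coupling and centering. Their plates can also warm differently over four hours, even with the heat off, changing viscosity and evaporation. Droplet size is sensitive to mixing, and a real speed about a fifth lower could plausibly give an increase of the size you describe. Tight replicates would not argue against this, because the same equipment would impose the same bias every morning. Had you seen no difference, the stirrers could equally have been cancelling a real curcumin effect.

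Neither proposed follow-up is aimed at that ambiguity. Interfacial tension and viscosity might shift with curcumin and supply a convincing explanation for something the stirrer did. A loading series on a single stirrer, with its own blank, would eventually expose the problem, but it would commit your last week to characterizing an effect that may not exist.

I would spend the first three mornings running the same pairs with the stirrers swapped. If you haven't started yet, simply alternate the assignments across four pairs from the outset. If loaded particles remain larger on both devices, report the curcumin effect estimated across the two arrangements and use the remaining days for a short loading series on one stirrer. If the larger particles follow the hotplate, write up the original difference as an equipment effect. If the gap only shrinks, the two arrangements together let you estimate how much belongs to each.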